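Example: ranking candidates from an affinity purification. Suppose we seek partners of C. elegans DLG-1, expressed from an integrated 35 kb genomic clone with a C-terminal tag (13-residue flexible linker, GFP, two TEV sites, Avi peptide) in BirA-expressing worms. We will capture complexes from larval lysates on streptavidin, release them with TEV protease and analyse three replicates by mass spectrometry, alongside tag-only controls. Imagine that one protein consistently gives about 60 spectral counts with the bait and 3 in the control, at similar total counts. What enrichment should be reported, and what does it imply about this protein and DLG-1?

The tag adds roughly 30 kDa to the C terminus of a junctional scaffold, which raises the question of whether it disturbs localization or binding. That would be most worrying if DLG-1 needed a free C terminus, as a PDZ ligand or a prenylated protein does. DLG-1 instead binds partners through folded domains, including its L27, PDZ and SH3–guanylate kinase regions, and C-terminal GFP fusions are routine markers of apical junctions. The flexible linker and native regulatory sequences further favour normal behaviour. Steric hindrance would also more readily lose a partner than create a strong, reproducible one, so the tag gives little reason to discount this hit.

With similar total counts, the enrichment is 60/3, or about 20-fold. The figure is approximate because the control count is small, but the excess is large and recurs in all three replicates. The tag-only control accounts for binding to GFP, the Avi peptide and the beads. The protein should rank as a strong candidate member of a DLG-1 complex, bound either directly or through another component.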